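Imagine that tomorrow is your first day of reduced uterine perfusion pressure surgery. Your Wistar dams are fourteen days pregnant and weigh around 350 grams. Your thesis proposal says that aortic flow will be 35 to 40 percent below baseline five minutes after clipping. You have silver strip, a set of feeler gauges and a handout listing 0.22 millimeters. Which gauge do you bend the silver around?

Reach for 0.43 millimeters. The traditional 0.20 to 0.23 practically closes the vessel. You'll hear "forty percent," yet even 0.23 initially costs about eighty-five percent of aortic flow. Now, the evidence behind these sizes is slim, so verify yours in pilot dams. With anesthesia stable and a transit-time probe below the clip site, take ten minutes of baseline, then five after clipping. Your percentage drop is 100 × (1 − after/before). Ease the gap open if that's above forty, or closed if it's below thirty-five, and measure again.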